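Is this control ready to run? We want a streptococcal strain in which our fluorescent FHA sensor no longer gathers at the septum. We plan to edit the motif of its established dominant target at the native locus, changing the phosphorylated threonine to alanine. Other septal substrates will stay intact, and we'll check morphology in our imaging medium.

Best answer: A small local edit meant to separate two whole proteins can fall short when other contacts or plentiful sites sustain binding. That is probably why changing the residues around a phosphothreonine can leave an FHA sensor on its target.

That persistence, however, needs the phosphate to remain, and alanine can't be phosphorylated. Removing a dominant target's threonine can abolish localization even though other septal substrates stay phosphorylated.

So yes, go ahead. Make the substitution, confirm it by sequencing, and image the mutant beside its parent with the same induction and exposure. Once you see that the septal band is gone, use the mutant as your baseline for no recruitment.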